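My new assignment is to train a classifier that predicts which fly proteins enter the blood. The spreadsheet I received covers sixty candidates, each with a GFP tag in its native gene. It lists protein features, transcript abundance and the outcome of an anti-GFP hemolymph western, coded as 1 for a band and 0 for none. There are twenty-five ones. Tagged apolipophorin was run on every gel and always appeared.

The only known circulating protein on these gels is apolipophorin, one of the most abundant in hemolymph. It tells me nothing about how often an ordinary circulating protein gets a zero. That could happen half the time or more, through impaired secretion, tag cleavage or background. Trained on this column, my model might learn which proteins tolerate GFP and blot well.

Before fitting anything, I need the bench to measure what a zero is worth.

1. I'll request at least five independently established hemolymph proteins, and more if stocks exist, with comparable endogenous tags. They must span the candidates' abundance, size and processing. This matching matters most.

2. They must be handled exactly like the candidates, alongside an untagged background control and an intracellular GFP leakage control.

3. Any line earns a 1 only for a reproducible, correctly sized band that exceeds leakage and is absent without the tag.

4. Blank controls stay in the denominator. A wholly blank panel sends us back to troubleshooting.

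5. Detecting k of n gives sensitivity s = k/n, so about 1 − s of true positives are coded as zeros. I'll carry forward the 95% Wilson range for s, [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84).

6. I'll set twenty-five against 60 × s. If they are close, all sixty might circulate, and I may have no negative class at all, though no individual zero is thereby validated. If twenty-five is far lower, either some candidates are false or the controls were easier.

7. It is tempting to use highly transcribed zeros as trusted negatives, but RNA cannot reveal a lost tag. Evidence on this is sparse, so I'll compare expression in detected and undetected lines with a Mann–Whitney test.

Unless a well-matched panel is almost fully detected, I'll recode the thirty-five zeros as unknown and seek independently supported negatives. Enrichment could resolve the most valuable unknowns.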